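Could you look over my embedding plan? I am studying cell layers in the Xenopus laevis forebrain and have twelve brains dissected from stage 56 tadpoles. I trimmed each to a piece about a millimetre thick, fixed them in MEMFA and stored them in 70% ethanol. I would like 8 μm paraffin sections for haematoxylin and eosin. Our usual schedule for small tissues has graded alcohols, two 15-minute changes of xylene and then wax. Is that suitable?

Yes, use your usual schedule. The Xenopus specimens that call for something different are whole blastulae and gastrulae. Those are dense with yolk, which may release alcohol slowly, and they are reported to cut better after 12–16 hours in xylene. Your tissue comes from stage 56 tadpoles, which have been feeding for weeks and used up their yolk long ago. No benefit from overnight clearing has been shown for such material, so the ordinary concern about making it brittle applies.

1. Complete the graded dehydration, ending in fresh absolute alcohol.
2. Give the two 15-minute xylene changes, and check that the pieces have become evenly translucent. If one stays cloudy, return it to fresh absolute alcohol and clear it again.
3. Infiltrate with your normal wax changes, orient the pieces and embed them.
4. Cut one block at 8 μm and stain a few slides before continuing.

If that block ribbons smoothly and the cell layers are free of cracks, carry on with the other eleven in the same way.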